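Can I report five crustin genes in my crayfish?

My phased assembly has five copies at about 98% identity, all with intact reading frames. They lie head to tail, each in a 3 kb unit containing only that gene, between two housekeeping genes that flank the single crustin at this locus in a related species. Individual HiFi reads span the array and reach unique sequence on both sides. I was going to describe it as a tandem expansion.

The telling detail is that your repeated unit is only 3 kb long and holds one gene. Near-identical copies can mislead when each rides inside a large integrated DNA virus, in which case the shared sequence runs far into the flanks and includes viral genes. Your units leave no room for that, and they occupy the ordinary host locus. The spanning reads also show that all five lie on one haplotype.

Go ahead and report five tandem paralogs. Their similarity could reflect recent duplication or gene conversion.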